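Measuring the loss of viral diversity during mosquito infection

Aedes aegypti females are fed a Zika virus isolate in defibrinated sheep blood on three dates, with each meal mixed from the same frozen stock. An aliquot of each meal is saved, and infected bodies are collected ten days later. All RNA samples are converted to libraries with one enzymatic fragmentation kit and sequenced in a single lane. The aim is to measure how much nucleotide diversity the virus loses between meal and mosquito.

Only the baseline RNA was extracted straight from blood. Blood may oxidize guanine, which then pairs with adenine during copying and produces rare G>U calls. This precedes library preparation, so a common kit and lane cannot equalize it. An affected meal can appear severalfold too diverse.

Call variants in each sample at matched depth, keeping rare calls. Then compare all twelve substitution types across meals and bodies, in genome orientation, with G>U separate from C>A. For each type X>Y, record the variant count and the rate: Y bases at consensus X sites divided by total depth at those sites. Rare G>U calls scattered along the genome and enriched only in meals suggest damage.

If the spectra are comparable, proceed without correction. Otherwise, substitute an unaffected meal or the sequenced stock. Failing that, exclude G>U in the affected frequency range from meals and bodies alike, flagging those calls as uncertain. Report diversity with and without G>U. The evidence for this artifact is limited and oxidation is inferred, so let your own spectra decide.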